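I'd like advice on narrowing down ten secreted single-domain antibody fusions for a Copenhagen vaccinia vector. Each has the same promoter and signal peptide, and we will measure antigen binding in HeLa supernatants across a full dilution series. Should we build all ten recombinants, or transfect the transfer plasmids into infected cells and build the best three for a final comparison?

Saturation could make good binders look alike, but your dilution series takes care of that.

The subtler issue is that you would discard candidates using one source of protein while intending to use another. That misleads when some designs lose much more yield than others in the move. Collagen-containing surfactant protein D fusions can do so, for unknown reasons, winning as plasmids and then losing as recombinants to a collagen-free design with a linker. With those, you would build a collagen-free virus too.

Your candidates, however, are antibody fusions, for which experience supports this screen, and you are asking it only for a shortlist. Take the second route. Transfect all ten side by side, score the dilution giving a fixed, unsaturated signal, and build your top three.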